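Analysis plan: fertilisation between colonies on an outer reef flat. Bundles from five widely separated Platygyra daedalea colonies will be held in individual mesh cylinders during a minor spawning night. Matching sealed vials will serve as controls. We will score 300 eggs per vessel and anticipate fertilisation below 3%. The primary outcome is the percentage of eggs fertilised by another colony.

Subtracting vial counts from cylinder counts is the conventional analysis. We will not rely on it, because this species can self in mesh while sealed controls stay blank, for reasons still unresolved. The whole difference could be selfing.

We will instead genotype reared larvae, their mothers and nearby gravid colonies, and assign paternity with mothers included as candidate fathers. The outcome will be total fertilisation multiplied by the outcrossed fraction of genotyped larvae, reported with numbers of larvae and mothers. Should genotyping fail, we will present total fertilisation as an upper bound that may consist entirely of selfing.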